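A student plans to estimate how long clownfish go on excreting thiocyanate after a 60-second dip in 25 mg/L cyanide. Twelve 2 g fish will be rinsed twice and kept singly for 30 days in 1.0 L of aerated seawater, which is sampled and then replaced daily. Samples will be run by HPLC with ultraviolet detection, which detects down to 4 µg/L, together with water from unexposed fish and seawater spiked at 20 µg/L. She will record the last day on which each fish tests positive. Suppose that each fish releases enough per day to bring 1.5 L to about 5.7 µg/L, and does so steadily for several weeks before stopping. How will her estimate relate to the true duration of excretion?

My first worry is that 5.7 µg/L sits close to the 4 µg/L detection limit, but that figure refers to 1.5 L. Each fish releases about 8.6 µg daily, so her 1.0 L will reach about 8.6 µg/L before each change. That is just over twice the limit. She would need to lose more than half the signal to miss it, which seems unlikely for a fairly stable, nonvolatile ion over one day. An occasional miss would also matter little, since she records the last positive day. A spike near 8 µg/L would check this more directly than one at 20.

Could thiocyanate linger after excretion stops? Replacing the water daily prevents that, since even 10% carryover would leave less than 1 µg/L. I'd doubt that such a small fish could really supply this much for weeks, but I'm taking the steady release as given.

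On that assumption, I expect her estimate to match the true duration to within about a day. Any fish still positive on day 30 should be recorded as excreting for at least 30 days.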